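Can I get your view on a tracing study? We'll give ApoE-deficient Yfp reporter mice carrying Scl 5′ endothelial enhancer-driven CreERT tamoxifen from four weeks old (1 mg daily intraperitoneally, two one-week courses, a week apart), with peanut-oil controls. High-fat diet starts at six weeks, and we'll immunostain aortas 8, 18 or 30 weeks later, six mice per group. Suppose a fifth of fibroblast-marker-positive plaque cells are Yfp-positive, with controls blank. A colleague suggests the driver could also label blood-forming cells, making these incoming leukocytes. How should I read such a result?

I would read it as evidence that about a fifth of the fibroblast-marker-positive plaque cells descend from endothelium labelled during tamoxifen treatment, consistent with endothelial-to-mesenchymal transition.

Your colleague's idea is natural, because the Scl gene is active in both blood and endothelial lineages. However, your driver uses only its 5′ endothelial enhancer, which is distinct from the 3′ enhancer used to target blood stem cells. When induced after birth, it marks endothelium with very little labelling of blood-forming cells. Timing also helps. Endothelium gives rise to blood stem cells in the embryo, so embryonic induction could carry Yfp into leukocytes, but that window has closed well before four weeks of age.

Consider also how much labelling the alternative needs. Leukocytes entering a plaque should be labelled at about the same frequency as those in blood. Even if every fibroblast-marker-positive cell came from blood, about 20% of the circulating precursors would need to carry Yfp to explain your result. A stray labelling rate of, say, 1% would supply only about one of your twenty percentage points. Flow cytometry for Yfp in CD45-positive blood cells would document this for your colleague, but I would not expect it to alter the interpretation.

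The blank oil controls separately show that tamoxifen-independent recombination is negligible as disease develops. Since induction rarely marks every endothelial cell, a fifth may somewhat underestimate the endothelial contribution.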